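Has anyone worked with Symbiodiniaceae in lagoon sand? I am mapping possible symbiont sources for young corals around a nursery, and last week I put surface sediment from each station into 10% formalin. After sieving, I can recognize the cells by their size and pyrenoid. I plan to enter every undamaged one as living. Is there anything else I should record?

Record whether they exclude trypan blue, because an undamaged outline can belong to a dead cell. You should not need fresh sand: in Symbiodiniaceae, the staining difference reportedly persists after 10% formalin. Add two volumes of 0.4% stock to three of filtrate and count after five minutes. Cells living at fixation remain golden-brown, those dead beforehand go blue, and brown divided by their sum gives the live share. This has had little validation, so first verify the colors with healthy and heat-killed symbionts preserved, stored and sieved like your sediment.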